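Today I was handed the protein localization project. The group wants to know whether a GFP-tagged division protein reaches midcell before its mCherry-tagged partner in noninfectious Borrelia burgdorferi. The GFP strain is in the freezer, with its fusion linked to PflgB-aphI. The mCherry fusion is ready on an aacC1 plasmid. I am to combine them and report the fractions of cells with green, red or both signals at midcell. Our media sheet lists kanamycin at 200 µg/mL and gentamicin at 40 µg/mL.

I would read a green-only cell as evidence that the GFP protein arrives first. But a cell that never received the plasmid looks the same, so my answer depends on clean selection.

The media sheet won't guarantee that. PflgB-aphI can push the gentamicin minimum inhibitory concentration (MIC) from around 20 to around 80 µg/mL, so my GFP parent could grow at 40 unaided. I need at least 80, with kanamycin left at 200. There is room, since aacC1 protects into the hundreds.

Those numbers rest on limited evidence from one background in liquid, so I'll check my own strain before electroporating.

First, I'll grow the GFP parent, an unmarked strain and a known aacC1 carrier. I'll prepare twofold gentamicin dilutions for final doses of 5 to 640 µg/mL, in duplicate, plus drug-free wells. Each well gets 100 µL of double-strength drug and 100 µL of culture at 20,000 cells/mL.

After at least four days at 34°C in 5% CO2, I'll search five or more dark-field views per well. A single motile spirochete counts as growth. Several days later, I'll see which wells have gone from red to orange or yellow. The MIC is the lowest dose that remains red with nothing swimming.

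Then I'll pick a dose at or above the GFP parent's MIC and well under the aacC1 strain's. If the parent stops at 80, I'll try 160, because a real selection has more cells and runs longer. That doubling is unvalidated, so I'll carry a no-DNA culture at equal density to the very end. If it grows, I can't trust the selection.

Last, I'll confirm the mCherry construct by PCR. Any candidates I inherit from a 40 µg/mL selection must first be passaged at the higher dose beside the parent. Only then will I start counting midcell signals.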